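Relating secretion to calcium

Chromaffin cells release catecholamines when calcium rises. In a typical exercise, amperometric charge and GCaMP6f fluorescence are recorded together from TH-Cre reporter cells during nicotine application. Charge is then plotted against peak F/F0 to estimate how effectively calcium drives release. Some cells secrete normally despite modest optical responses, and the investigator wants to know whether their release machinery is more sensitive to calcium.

The calcium axis must be validated first. TH-Cre can produce uneven expression even from Rosa26, and very dim cells may give ratios several times too small, probably because autofluorescence inflates F0. Such cells would falsely appear efficient at secretion.

Plot peak ratio against background-subtracted baseline under identical settings, and compare kinetics. Where small responses are dim but normally timed, suspect weak expression, report those cells separately and keep them out of the pooled sensitivity fit. Because brightness only suggests expression, confirm it by GFP immunostaining. Consider Sox10-Cre for subsequent experiments.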